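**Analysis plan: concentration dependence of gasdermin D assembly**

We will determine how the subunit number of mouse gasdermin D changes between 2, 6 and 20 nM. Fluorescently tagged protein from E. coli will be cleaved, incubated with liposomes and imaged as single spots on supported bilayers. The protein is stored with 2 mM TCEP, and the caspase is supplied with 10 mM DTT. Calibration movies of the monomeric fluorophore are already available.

**Preparation.** Both stocks will be exchanged into reductant-free, neutral HEPES-buffered saline. Routine 1 mM reductant can suppress membrane association at nanomolar protein concentrations, and no safe carryover level is established. Incubations will last one hour with phosphatidylcholine liposomes containing 1 mol% PI(4,5)P2. Crowded samples will be diluted afterward.

**Cysteine state.** Bacterial expression does not exclude S-acylation. We will test for it by N-ethylmaleimide blocking, hydroxylamine cleavage, thiol capture and immunoblotting, with C192A and hydroxylamine-free controls.

**First outcome.** Density will be calculated as spot count divided by area, multiplied by the post-incubation dilution factor. It takes priority because protein that fails to insert can wash off without ever appearing in a size histogram. As reductant effects are inconsistent across laboratories, the analyst must check each concentration against a matched 1 mM DTT sample, alongside uncleaved protein.

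**Second outcome.** Once density clearly exceeds the uncleaved control, intensities will be fitted with Gaussians at whole multiples of monomer brightness and corrected for dark tags. Neither outcome will be treated as proof of pore function.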